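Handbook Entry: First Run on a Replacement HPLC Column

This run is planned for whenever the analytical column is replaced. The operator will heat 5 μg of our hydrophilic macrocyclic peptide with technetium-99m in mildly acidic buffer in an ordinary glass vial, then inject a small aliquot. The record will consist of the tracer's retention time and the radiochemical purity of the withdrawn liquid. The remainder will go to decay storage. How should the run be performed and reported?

Rejecting this run for lacking a recovery measurement would be a mistake. Ordinary glass can keep over four fifths of the activity when so little peptide is labeled under these conditions, and that matters whenever labeling yield is used to predict a dose. Here no dose is prepared. Both reported quantities describe the withdrawn liquid, and chromatography supplies them however much stays on the wall.

1. Equilibrate the new column with the usual mobile phase, flow and temperature. Retention times are comparable only when those settings match.

2. Run a blank injection. This establishes the baseline and reveals any carryover that could be mistaken for an impurity.

3. Label the usual 5 μg in the ordinary vial. Keeping the preparation unchanged makes it easier to attribute any shift in the trace to the column.

4. Let the vial cool behind shielding, withdraw an aliquot and inject an amount within the detector's linear range. A weak signal hides small peaks, while an overloaded detector understates the main one.

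5. Collect the entire gradient, including the wash. Stopping after the main peak could miss later impurities.

6. Record the main radioactive peak's retention time, along with the column identity and running conditions. Later operators will need these for comparison.

7. Subtract background, divide the main peak area by the sum of all radioactive peak areas and multiply by 100. This gives HPLC radiochemical purity. Include the routine thin-layer check for colloidal technetium, which may not elute from the column.

8. State that the purity applies to the withdrawn liquid, and send the remainder to decay storage. That wording tells later readers exactly what was measured.

Silanized vials, additional carrier and a recovery comparison are unnecessary for this purpose. Use the ordinary vial and usual peptide mass, and release the column if the chromatogram meets the laboratory's normal criteria.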